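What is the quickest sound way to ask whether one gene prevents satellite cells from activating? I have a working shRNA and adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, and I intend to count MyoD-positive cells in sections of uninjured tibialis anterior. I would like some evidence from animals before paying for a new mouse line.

Put your hairpin and mCherry in RCASBP(A) and inject it by tail vein after tamoxifen. RCAS favors cycling cells, yet labels enough TVA-bearing satellite cells here for scoring, without new breeding. Nobody is certain they're quiescent on infection, and findings vary across labs. Start with control virus in a few mice with and without TVA, supplying EdU throughout dosing plus several days. Count labeled Pax7+ cells at three weeks. Commit if they're numerous enough, TVA-dependent and mostly EdU-negative. Failing that, pay for the conditional knockout.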